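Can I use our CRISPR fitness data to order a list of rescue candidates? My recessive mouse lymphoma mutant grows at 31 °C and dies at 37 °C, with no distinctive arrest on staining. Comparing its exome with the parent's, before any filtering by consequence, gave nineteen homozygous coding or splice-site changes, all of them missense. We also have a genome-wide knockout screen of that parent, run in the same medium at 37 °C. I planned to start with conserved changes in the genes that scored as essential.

Yes, that is a sensible order. Essentiality scores mislead when a mutant fails at a temperature above the one used for scoring. A gene can be unnecessary at 37 °C yet required at 39 °C, so the real culprit sinks down the ranking.

Your cells die at 37 °C, and your screen measured what their own parent needs at 37 °C in the same medium. A gene whose loss kills them under those conditions should therefore have scored, whether or not it is also needed at 31 °C. You have not thrown away any null alleles either, since your unfiltered list contains no truncations.

Go ahead and sort the genes by guide depletion, then favor substitutions at conserved or buried residues. Treat genes with poor guide coverage as unscored. With such a nonspecific death, functional annotation deserves little weight. Introduce the leading wild-type cDNAs at 31 °C, shift to 37 °C, and look for restored growth. For any that rescue, check that the mutant cDNA fails at a similar expression level.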